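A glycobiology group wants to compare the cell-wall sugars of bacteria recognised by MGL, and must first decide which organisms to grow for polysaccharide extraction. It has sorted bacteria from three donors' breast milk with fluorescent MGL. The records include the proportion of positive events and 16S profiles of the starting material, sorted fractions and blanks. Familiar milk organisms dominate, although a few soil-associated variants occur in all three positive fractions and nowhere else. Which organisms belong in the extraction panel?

Suppose a taxon forms share u of the input and binds with probability b. If fraction f of all cells sorts positive, its share there is p = u × b / f. Hence b = f × p / u.

When f is small, p can be detectable while u is not. Such taxa cannot be scored, yet may bind strongly. Habitat never enters the equation.

Therefore, culture the recurring soil-associated variants, unscored, alongside the top scorers. Extract those whose staining falls with both 100 mM GalNAc and, separately, 10 mM EGTA. Discarding them untested could omit whole classes of ligand.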